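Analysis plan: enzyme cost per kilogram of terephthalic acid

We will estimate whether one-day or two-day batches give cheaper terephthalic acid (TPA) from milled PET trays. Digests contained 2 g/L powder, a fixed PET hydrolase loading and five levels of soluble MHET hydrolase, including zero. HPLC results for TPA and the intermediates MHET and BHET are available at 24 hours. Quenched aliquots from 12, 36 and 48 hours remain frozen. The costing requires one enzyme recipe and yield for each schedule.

These concentrations arise from two effects with different timing. Free MHET hydrolase can hinder depolymerization immediately, even at low doses, while removing inhibitory MHET pays only once it would have accumulated. Conversion may therefore fall with dose on day one and peak at an intermediate dose on day two. Extrapolating the 24-hour ranking could misprice the longer schedule.

We will therefore proceed as follows.

1. Assay the frozen aliquots before costing anything.
2. Calculate conversion as 192.2 g/mol × total moles of TPA, MHET and BHET ÷ initial PET grams. Purity is TPA's share of those moles.
3. Divide each conversion by the zero-dose value from the same hour. Values below one indicate net interference, however pure the product.
4. Select a recipe separately for each schedule, allowing zero MHET hydrolase. Yield is conversion × purity, and TPA mass is yield × PET mass × 166.1/192.2.
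5. Divide enzyme spending by that TPA mass.

Evidence for this pattern varies between laboratories, so a fresh dose series will check both recipes. Costs at higher solids will require new measurements.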